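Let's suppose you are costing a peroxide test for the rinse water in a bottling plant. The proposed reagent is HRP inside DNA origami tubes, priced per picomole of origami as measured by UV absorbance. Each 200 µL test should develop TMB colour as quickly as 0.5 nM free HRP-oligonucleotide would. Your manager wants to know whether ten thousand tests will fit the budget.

Most of you would multiply volume by concentration by number of tests, get one nanomole, and price that. But you have then assumed that one tube does the work of one free enzyme. Loaded origami can do much less or much more, and laboratories disagree, so your costing needs a measurement.

Put a dilution series of purified tubes beside free conjugate mixed with tubes lacking capture strands. Use the kit's actual TMB mixture, solvent included. Take initial slopes, subtract blanks, and stay where rate is proportional to concentration. Now divide rate per mole of tubes by rate per mole of conjugate, and call it r. Your real requirement is one nanomole divided by r.

What if the manager wants a downside figure today? You could say ten to twenty nanomoles, but that is a guess from one tube design, which does worst in TMB containing ethanol. For the final quote, price 1/r nanomoles plus repeats and purification losses. If that fits the budget, go ahead. If it doesn't, change the reagent.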